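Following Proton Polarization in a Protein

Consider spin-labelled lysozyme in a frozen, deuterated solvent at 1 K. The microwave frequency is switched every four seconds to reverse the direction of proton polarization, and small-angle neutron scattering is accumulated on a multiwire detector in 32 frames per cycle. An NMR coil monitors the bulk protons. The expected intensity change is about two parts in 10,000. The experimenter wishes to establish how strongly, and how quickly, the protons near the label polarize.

At this precision, the detector must be treated as a second source of periodic signal. Its pixels can vary with the framing by nearly a part in a thousand, with a phase that advances between rows. Radial averaging cancels much of this, but leaked beam strikes only a few pixels, and their modulation travels along the wires into the low-Q region. Neither longer counting nor removal of the cycle mean eliminates it.

Begin by inspecting the image and minimizing leakage around the beamstop. Then make the essential measurement, a matched solvent blank with the same microwave cycle, trigger, framing, geometry and beamstop, counted to similar precision. Dilute protein may substitute, at the cost of some signal.

Resist normalizing frames by a beam spot. For 3 mm of 94% deuterated material, the true transmission follows ΔT/T ≈ 0.1ΔP. An NMR polarization change of 10⁻⁴ thus implies only 10⁻⁵, far below what the detector can imitate.

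With the two runs scaled alike, calculate for each

Z(Q,k) = I(Q,k) − ⟨I(Q)⟩,

where the brackets average over the frames k. Condense this to

C = (2/32)ΣZ cos(2πk/32) and S = (2/32)ΣZ sin(2πk/32).

Both are needed, because the artefact need not share the signal's phase. Higher harmonics are justified only by the residuals.

To diagnose the detector, plot atan2(S,C) for well-illuminated pixels and look for regular steps between rows. Also compare strips that cross the beam spots with strips that miss them, which should agree for isotropic scattering.

Now subtract the blank's coefficients from the protein's at each Q, and fit the amplitude and time constant. The subtraction presumes unchanged detector behaviour, and may be omitted if the blank's modulation is demonstrably negligible.

Finally, fit the protein's Z alone, including polarization-dependent incoherent scattering constrained by NMR and a smooth background in Q and time. A flat offset is inadequate. Differences between the two analyses measure systematic uncertainty.

Experience of this effect rests on one detector, so its size and sign must be measured locally.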